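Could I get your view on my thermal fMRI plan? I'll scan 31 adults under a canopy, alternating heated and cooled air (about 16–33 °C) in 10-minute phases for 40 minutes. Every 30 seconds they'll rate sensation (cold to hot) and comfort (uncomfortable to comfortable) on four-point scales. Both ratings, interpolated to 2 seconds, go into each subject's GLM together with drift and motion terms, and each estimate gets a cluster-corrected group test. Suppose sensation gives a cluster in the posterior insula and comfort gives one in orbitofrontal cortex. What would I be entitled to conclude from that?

My first thought is that the ratings could correlate in someone who simply likes warmth. But both are in the same GLM, so each estimate reflects only what that rating explains beyond the other. Correlation makes those estimates noisier without systematically crediting comfort's signal to sensation, and the noise carries into your test across 31 people. It would mainly cost you clusters, and you're supposing you found both.

So you could conclude that posterior insula activity tracks thermal sensation with comfort accounted for, and orbitofrontal activity tracks comfort with sensation accounted for. These are sound associations, though calling either region selective would take a direct comparison of the effects.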